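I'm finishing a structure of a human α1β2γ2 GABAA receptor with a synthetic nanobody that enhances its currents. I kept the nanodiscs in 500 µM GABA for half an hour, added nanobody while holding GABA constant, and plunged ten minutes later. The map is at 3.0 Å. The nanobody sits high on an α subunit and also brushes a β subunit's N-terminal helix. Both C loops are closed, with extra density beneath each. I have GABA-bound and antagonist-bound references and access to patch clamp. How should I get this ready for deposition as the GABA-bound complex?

You can treat this as a standard complex with two GABA molecules. A contact like yours on β would matter for occupancy if the nanobody had met empty receptor. There is limited evidence that a potentiator can then close that subunit's pocket from afar and keep agonist out. Your receptors spent half an hour in saturating GABA beforehand, and it was never withdrawn, so the nanobody bound receptors that were already loaded.

1. Write the concentrations, mixing sequence and both incubation times into the methods and the deposition record.
2. Complete the refinement without symmetry, as usual for this heteromer. Confirm the subunit assignments from glycans and distinctive side chains.
3. Fit the protein coordinates from your GABA-bound reference, add the nanobody, and rebuild wherever the map calls for it. List the contacts on both subunits, including the small one on β.
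4. Place GABA into the density at each β(+)/α(−) interface and refine with suitable restraints. Do the normal ligand checks by viewing both sites at one contour and examining fit, clashes and the definition of nearby side chains.
5. Superpose the model on your two references and report subunit tilt and loop C position. These measurements describe the conformation, while the ligand density supports the occupancy.
6. If you want to describe the potentiation further, record currents and washout with and without nanobody, and measure nanobody binding with and without GABA. A remote potentiator need not slow current decay, so unchanged washout would not undermine your model.
7. Run the standard validation and deposit the coordinates, map and half maps.

You do not need nanobody-first grids to support this structure. They would address a separate mechanistic question, and your present preparation is already the appropriate one for a fully occupied receptor.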